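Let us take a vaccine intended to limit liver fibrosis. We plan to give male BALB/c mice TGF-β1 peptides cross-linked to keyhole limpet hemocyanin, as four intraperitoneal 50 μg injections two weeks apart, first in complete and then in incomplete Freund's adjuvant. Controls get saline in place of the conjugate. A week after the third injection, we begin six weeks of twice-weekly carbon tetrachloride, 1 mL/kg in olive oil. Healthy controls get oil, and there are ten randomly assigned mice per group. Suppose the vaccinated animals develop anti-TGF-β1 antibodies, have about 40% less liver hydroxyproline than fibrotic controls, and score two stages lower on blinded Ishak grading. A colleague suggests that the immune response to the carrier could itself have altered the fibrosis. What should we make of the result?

Your colleague's mechanism is possible, since a response rich in interferon-γ can restrain stellate cells, and BALB/c mice are prone to Th2-associated fibrosis. But as I read your design, saline replaces only the conjugate, so controls also receive Freund's adjuvant. Both groups then carry roughly 50–100 μg of killed mycobacteria in a persistent oil depot, a much stronger inflammatory and Th1 stimulus than the added hemocyanin. The last boost comes one week into injury, whereas the liver receives twelve toxic doses over six weeks.

The carrier would also have a lot to explain. If fibrotic controls have roughly three times the healthy hydroxyproline level, a 40% fall removes about 60% of the excess collagen. A modest contribution is conceivable, but an effect that large on top of shared adjuvant is unlikely.

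I also considered whether the antibody could arrive late or run out. Injury starts on day 35, after three injections, when IgG should be well established. Its half-life is about a week, but the day 42 boost and continuing plasma cell output should sustain it to day 77. A rough 10–100 μg/mL of specific IgG is 70–700 nM, against around 1 nM or less of total circulating TGF-β1, little of it active. Tissue concentrations are higher, but even if only a small fraction of the antibody recognizes native cytokine, useful neutralization is plausible.

I would take the result as good evidence that the vaccine limits carbon tetrachloride fibrosis, most likely by neutralizing TGF-β1, with chemistry and histology in agreement. A hemocyanin-plus-adjuvant group would measure any carrier contribution, and serum neutralization and lower liver phospho-Smad2/3 would firm up the mechanism. Because vaccination preceded injury, the claim is prevention, and reversal of established fibrosis remains untested.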